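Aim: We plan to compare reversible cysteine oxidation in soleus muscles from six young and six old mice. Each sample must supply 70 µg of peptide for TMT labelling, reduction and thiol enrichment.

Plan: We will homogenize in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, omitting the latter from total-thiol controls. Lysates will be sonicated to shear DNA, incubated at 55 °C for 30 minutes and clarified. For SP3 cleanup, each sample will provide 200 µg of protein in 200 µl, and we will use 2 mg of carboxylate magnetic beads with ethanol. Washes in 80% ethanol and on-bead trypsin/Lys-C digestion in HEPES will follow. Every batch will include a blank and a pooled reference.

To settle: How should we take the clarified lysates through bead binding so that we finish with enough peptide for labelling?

We need 70 µg of peptide from 200 µg of protein, or 35 percent recovery, which SP3 should comfortably exceed. Our tenfold excess of beads by mass is conventional, and protein at 1 mg/ml is concentrated enough to aggregate onto them efficiently.

Protein that fails to bind would leave with the first supernatant, so the lysis buffer deserves a look. SDS and Triton at 1% each are compatible with SP3 and should wash away. Long DNA could make the beads stringy and easy to aspirate, but we have sheared it. The MES is concentrated, and a very high solvent fraction could bring some out of solution, while acetonitrile could encourage a separate watery phase. An equal volume of ethanol should give a single phase with the MES still dissolved at 125 mM.

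We might be tempted to raise the pH to the mildly alkaline range often used for binding. However, the lysate still contains abundant N-ethylmaleimide, which would then react more readily with lysines, blocking sites needed for both digestion and TMT labelling. Capture depends mainly on solvent-driven aggregation, so we expect it to work at pH 6. The washes will remove free reagent before the protein reaches the digestion buffer.

Bound protein should stay put in 80% ethanol, although sticky bead clumps can be lost inside pipette tips. Digestion should then release it as soluble peptide, and HEPES adds no primary amines to compete for TMT. Unblocked thiols in the total-thiol controls may form disulfides along the way, but the later reduction will reopen them.

We are fairly confident that ordinary binding will give us enough. We will remove the water from 2 mg of rinsed beads, add the 200 µl of lysate without adjusting its pH, and add 200 µl of absolute ethanol to reach 50%. We will mix for ten minutes at room temperature, shaking rather than pipetting, then collect the beads, wash three times and digest as planned.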